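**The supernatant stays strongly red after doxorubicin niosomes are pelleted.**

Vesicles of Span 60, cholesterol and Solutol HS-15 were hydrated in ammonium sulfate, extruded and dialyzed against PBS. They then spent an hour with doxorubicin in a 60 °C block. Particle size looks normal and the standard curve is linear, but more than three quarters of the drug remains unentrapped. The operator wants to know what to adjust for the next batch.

Load at room temperature, and replace the outside PBS with 0.1 M Tris, pH 9.0, shortly beforehand. Unlike rigid liposomes, these niosomes need no warming to take up drug, and heating seems to dissipate their gradient. The buffer change can about double apparent entrapment, likely by increasing the neutral, permeable form of doxorubicin.

Combine nine volumes of sized vesicles with one volume of 1 mg/mL drug in saline, and protect from light. Test at 15, 30 and 60 minutes to choose a stopping time. At each point, keep some suspension and spin the remainder at 4 °C. Read suspension and supernatant at 482 nm after equal dilution in 1:1 isopropanol and Tris, using matched standards. Percent entrapment is 100 × (1 − supernatant concentration/total concentration). A third or more may remain free and need removal.

Some uptake occurs without a gradient, so measure it with Tris-filled vesicles. Check for precipitation with a vesicle-free spin, and for degradation by comparing starting and final total drug. This advice rests on few preparations, so confirm it on a split batch.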